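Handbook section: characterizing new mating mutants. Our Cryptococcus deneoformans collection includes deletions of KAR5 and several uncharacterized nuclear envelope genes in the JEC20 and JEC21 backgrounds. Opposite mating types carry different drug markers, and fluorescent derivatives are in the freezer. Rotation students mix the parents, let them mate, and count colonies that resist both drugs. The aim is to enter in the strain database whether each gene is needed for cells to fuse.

1. Cross wild types with differently colored nuclei, and look for both colors within one nucleus in early products. Where karyogamy comes early, blocking it can impair outgrowth, even in a species that makes dikaryons.

2. Run crosses with zero, one and two mutant parents together, because one kar5 parent is enough to depress recovery.

3. Add platings with three to four times more cells, since kar5 counts may fall to a quarter or a third. That estimate rests on few backgrounds, so pilot your dilutions.

4. Calculate R, the dilution-corrected ratio of double-resistant to total colonies, relative to wild type. It reflects fusion multiplied by outgrowth and cannot decide the database entry alone.

5. Always image about 100 tube-linked pairs at 24 hours with one parent fluorescent, because this requires no outgrowth. F is the fraction sharing signal, relative to wild type.

6. Enter low F as a fusion defect. Enter low R with normal F as probable loss after fusion, since you have not watched the products fail.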